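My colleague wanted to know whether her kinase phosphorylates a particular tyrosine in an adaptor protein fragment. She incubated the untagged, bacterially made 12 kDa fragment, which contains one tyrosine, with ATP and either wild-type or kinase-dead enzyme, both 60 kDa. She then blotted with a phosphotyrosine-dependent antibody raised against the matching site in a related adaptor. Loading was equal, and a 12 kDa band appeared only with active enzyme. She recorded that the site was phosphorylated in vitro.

Her conclusion holds. Comparing active and dead enzyme fails to locate a phosphate when the protein in the band has several tyrosines, because the antibody might bind any that become phosphorylated, and all those signals would vanish together. This fragment has just one, and it runs far from the kinase, so the enzyme's own phosphotyrosines cannot account for the band. The dead-enzyme lane also shows that unmodified fragment goes undetected. She can label the figure with the residue, name the antibody and move on without making another mutant.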